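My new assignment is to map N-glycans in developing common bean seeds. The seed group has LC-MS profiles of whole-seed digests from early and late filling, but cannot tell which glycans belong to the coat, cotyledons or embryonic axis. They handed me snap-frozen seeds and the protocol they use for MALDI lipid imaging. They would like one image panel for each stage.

The lipid protocol uses unfixed cryosections, and that is the main thing I must change. Even a protein-rich seed could look blank if its glycoproteins leave in the washes or the enzyme cannot reach their glycans. My default will be formalin and paraffin. Earlier freezing does not prevent that, though I must reserve seeds for lipids, which the solvents would strip.

I will trim the seeds, soak them in 10% formalin for 24 hours and wash them under cold running water for 30 minutes. They then get an hour in 70% ethanol and another in 80%. Before embedding come 95% ethanol, absolute ethanol, xylene and 60°C paraffin, each as a 60-minute bath followed by a 90-minute bath.

Both stages should share an indium tin oxide slide, sectioned at 7 µm. It needs an hour at 60°C, two three-minute xylene washes and descending ethanols to water. Retrieval is 30 minutes of steaming in citraconic buffer near pH 3.

Here I must remember to go directly to the desiccator. The customary water exchange would pull the surface away from pH 2.6, where PNGase H+ works best.

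I will spray that enzyme at roughly 100 U/mL, in 15 passes at 25 µL/min, and leave the slide in a humid box at 37°C for two hours. The matrix is 7 mg/mL CHCA in 50% acetonitrile with 0.1% trifluoroacetic acid. Positive mode at 50 µm should suit these regions.

Will seeds behave like nodules? Even the nodule evidence is slight, and reports elsewhere conflict, so one section goes first. I will match high-resolution sodium adducts within 3 ppm and discard sialylated hits, off-tissue peaks and hexose ladders. I want xylosylated and core-fucosylated species, and clean cracks to argue against spreading. If almost nothing survives, I will examine fixation, retrieval and acidity before blaming the beans.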